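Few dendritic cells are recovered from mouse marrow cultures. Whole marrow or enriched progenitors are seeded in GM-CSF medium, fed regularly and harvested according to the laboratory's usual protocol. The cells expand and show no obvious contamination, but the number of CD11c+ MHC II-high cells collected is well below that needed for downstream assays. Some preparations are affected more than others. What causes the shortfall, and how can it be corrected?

Most likely the cultures are making mainly other myeloid cells. GM-CSF expands granulocytes and macrophages as well as DCs, and the CD11c+ MHC II-high population is often a minority. The quickest check is to count and stain the floating and adherent fractions separately on days 6, 8 and 10 for CD11c, MHC II, CD115 and Ly6G, with a good preparation alongside.

If CD115+ macrophages or Ly6G+ granulocytes dominate, look at the starting cells. MDPs and CDPs give DCs within about a week, whereas GMPs give mainly other myeloid cells at that stage and tend to reach their DC peak in the third week. Differences in enrichment could therefore explain the variation. For GMP-rich preparations, keep feeding and count DCs on days 14, 17 and 21 to choose the harvest day. Compare with whole marrow from the same mouse, and use age- and sex-matched donors. Adding IL-4 at 10 ng/mL usually raises the MHC II-high fraction, though it changes the cells' biology.

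If there are many CD11c+ MHC II-intermediate cells, some may simply be immature. Wait two more days (longer for GMP-rich cultures), or replate overnight with 100 ng/mL LPS. A rise in MHC II and CD86 supports this, but use LPS routinely only if your assay tolerates activated cells.

If DCs are present but missing from the harvest, they are being lost in handling. The clusters are loosely attached and easily aspirated, so spin down removed medium and return the cells. Collect the floating and loosely adherent cells by gentle pipetting, since scraping mostly adds macrophages.

If poor preparations track with reagents or crowding, standardise the conditions. Seed two million marrow cells in 10 mL per bacteriological 100 mm dish with 20 ng/mL GM-CSF, add 10 mL on day 3, and change half on days 6 and 8. Use single-use cytokine aliquots and compare serum lots, which can differ considerably.

Should the yield stay low, set up more dishes and purify the DCs, bearing in mind that CD11c beads also capture the macrophages. If you need conventional DCs, switch to FLT3L at 100 to 200 ng/mL for eight or nine days.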